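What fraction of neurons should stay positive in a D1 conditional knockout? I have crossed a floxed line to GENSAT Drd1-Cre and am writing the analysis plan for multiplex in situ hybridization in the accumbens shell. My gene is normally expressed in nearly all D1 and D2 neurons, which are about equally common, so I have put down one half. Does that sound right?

**Best answer:** Half is one possibility, but also plan for only about a quarter, much of it background. This driver can take the transcript out of most D2 neurons in addition to D1 neurons. Early Cre expression could explain that, as could indirect downregulation. Support comes from a single gene and region, so your allele might still prove selective.

To find out, process Cre-negative and germline-null tissue with your conditionals, co-labeling Drd1 and Drd2. The crucial comparison is conditional D2 cells against Cre-negative D2 cells. The null matters because permissive scoring can count roughly 20% of its cells as expressing, even with a probe ordered against the deleted exons. Check for overlap with retained sequence, and test for truncated RNA with RT-PCR spanning the deletion.

Derive your dot and intensity thresholds from the two reference genotypes and score blind. From the positive fractions, compute (conditional − null) / (Cre-negative − null) for each population. Spared cells should come out near one and deleted cells near zero. If both values are low, this cross alone cannot establish a D1-specific phenotype.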